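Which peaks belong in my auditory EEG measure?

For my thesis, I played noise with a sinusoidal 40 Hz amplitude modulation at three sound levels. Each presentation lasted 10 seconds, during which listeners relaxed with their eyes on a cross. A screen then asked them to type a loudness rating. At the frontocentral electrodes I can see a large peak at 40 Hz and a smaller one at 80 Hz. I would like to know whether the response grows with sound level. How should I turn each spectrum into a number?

Best answer:

Most people would start by subtracting the background from each peak and adding the results, and that is a sound choice for your recordings.

The case to worry about is a stimulus that takes roughly ten seconds per cycle while listeners rate it continuously. Following it with a slider can add power at the harmonics while hardly changing the fundamental, so the total partly measures the task. There you would remove repeating transients and use just the fundamental, unless the harmonics also appeared without rating.

Your cycle lasts 25 milliseconds, and nobody responds until the sound has ended. No movement or running judgment follows the modulation, so you can proceed normally:

1. Cut epochs that end before the rating screen. Drop the first second to exclude the onset response, leaving nine seconds, or 360 whole cycles.
2. Check that your filters pass 80 Hz, reject epochs with artifacts, and use the same reference and electrode cluster throughout.
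3. Average the waveforms for each listener and level, with similar trial counts. This reduces activity that is not phase locked to the sound.
4. Take the unpadded Fourier amplitude spectrum, A(f). Its bins will be about 0.11 Hz apart.
5. Estimate the background, N(f), from ten bins on either side of each peak, leaving out the immediate neighbors.
6. Confirm that both peaks stand above the background in the spectrum pooled over listeners and levels, and then keep the same set for everyone.
7. Calculate S = [A(40) − N(40)] + [A(80) − N(80)].
8. Test the effect of sound level on S with a repeated-measures model.

An 80 Hz component is expected because the auditory system does not reproduce the envelope as a perfect sine wave. Dropping it would leave out part of the response you set out to measure.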